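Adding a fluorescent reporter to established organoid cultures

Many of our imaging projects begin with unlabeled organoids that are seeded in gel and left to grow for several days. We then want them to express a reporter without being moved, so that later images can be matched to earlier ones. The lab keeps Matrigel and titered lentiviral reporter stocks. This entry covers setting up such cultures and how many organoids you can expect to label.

1. Choose the matrix before seeding. Set Matrigel allows almost no transduction, whereas a 1:1 blend with alginate microgels can give nearly 90% positive organoids. Neither Matrigel's behavior nor bulk alginate's tight mesh predicts this.
2. Make the microgels from 0.5 wt% alginate and 0.1 wt% calcium carbonate. Add acetic acid dropwise at 1:500 to gel them, stirring overnight at 1,000 rpm.
3. Blend for one minute, strain through 100 µm to remove lumps, and pellet at 20,000g for 20 minutes. Neutralize through two overnight medium exchanges and pellet again.
4. Combine equal parts slurry and Matrigel at 4 °C. Extra alginate changes the mechanics and can alter organoid shape.
5. Seed near the surface, because deep organoids grow poorly. Set at 37 °C for 5–10 minutes.
6. Add vector to the medium. Pilot dose and exposure with pure Matrigel, suspension-transduced and vector-free controls, since the evidence covers only breast cancer organoids and one reporter.
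7. After a few days, score positive organoids and labeled cells separately, because positive organoids may be only partly labeled.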